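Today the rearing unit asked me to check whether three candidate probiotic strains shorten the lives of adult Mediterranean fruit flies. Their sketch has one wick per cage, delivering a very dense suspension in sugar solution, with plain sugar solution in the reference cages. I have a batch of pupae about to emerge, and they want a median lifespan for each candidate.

I should add a separate sterile water wick for every treatment, references included, and keep matched cages without it. If the suspension is their only drink, flies may die partly from water restriction, which the reference flies escape. The cost can vary by strain, so even a harmless candidate could look damaging.

I will report both sets of medians and each treatment's gain from water, checking gut counts in case water simply lowers the dose. The supporting evidence is slim and comes from mosquitoes, so my paired cages will show whether it carries over.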